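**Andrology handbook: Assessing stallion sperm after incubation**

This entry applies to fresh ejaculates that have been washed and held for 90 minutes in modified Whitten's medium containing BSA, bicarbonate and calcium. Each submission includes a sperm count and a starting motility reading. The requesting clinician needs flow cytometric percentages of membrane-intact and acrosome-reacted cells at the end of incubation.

Avoid live staining here. Motile sperm agglutinate and are gated out, lowering apparent integrity by roughly 20–30 points and exaggerating total acrosome reaction.

1. Remeasure total motility, because it is your benchmark.
2. Give one million sperm in 1 mL of Dulbecco's PBS 1 µL of fixable red viability dye for 30 minutes in darkness. This records membrane status before dispersal alters it.
3. Add 145 µL of 16% paraformaldehyde to preserve the cells. Refrigerate and wash within six hours, since prolonged exposure inflates reacted counts.
4. Apply 200 µL of 1% Triton X-100 for 10 minutes to loosen clumps.
5. Wash and resuspend in 133 µL of Accumax, so that sperm count individually.
6. Label with FITC-PSA (about 37.5 µg/mL) for 10 minutes, add 200 µL of Accumax, and acquire. Permeabilization makes intact acrosomes bright.
7. Compare the red-dim, membrane-intact percentage with motility. Inspect microscopically if it falls much more than four points short, because clumps may remain. Always do this check, as validation covers few stallions.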